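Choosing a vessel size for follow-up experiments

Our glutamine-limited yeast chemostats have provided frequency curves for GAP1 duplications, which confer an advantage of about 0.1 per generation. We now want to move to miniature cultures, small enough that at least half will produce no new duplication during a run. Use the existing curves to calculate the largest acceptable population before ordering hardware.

1. Simulate the original chemostats from inoculation, with nutrient-limited growth, washout and chosen duplication rates, so the truth is known.
2. Fit Wright–Fisher to these simulations and calculate estimated rate over true rate. Expect roughly four, despite good fits and correct fitness. That figure is tentative, so use your own.
3. Divide the real curves' Wright–Fisher rate by this ratio to obtain μ per division. Skipping this makes the population limit about fourfold too small.
4. Keep total divisions per run, B, below ln(2)/μ, because the chance of no duplication is exp(−μB).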